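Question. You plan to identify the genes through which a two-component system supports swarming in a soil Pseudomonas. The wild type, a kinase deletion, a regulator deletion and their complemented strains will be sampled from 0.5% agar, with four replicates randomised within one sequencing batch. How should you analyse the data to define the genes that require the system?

Model answer. Batch effects would ordinarily be the first concern, but the samples are randomised and processed together. More troubling is that incomplete removals are being used to represent complete absence. Damage need not increase with the amount removed, because a partly altered assembly can be disruptive in itself. For example, replacing some of a protein's phosphorylation sites can trap it in a complex, while replacing them all frees it, probably by weakening binding.

Each mutant here keeps one widowed signalling protein, which may perturb other pathways. Taking the overlap of their expression changes could therefore inflate the regulon. On limited evidence, singles can share poor swarming and many expression changes that largely vanish when both genes are gone. Complemented strains cannot expose this, since they no longer contain a widowed protein.

Before sequencing, I would add an unmarked, in-frame double deletion and its two-gene complement. I would define the candidate regulon from the double against the wild type, treat changes confined to the singles as possible side effects, and say that swarming requires the system only if the double shows a rescuable defect.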